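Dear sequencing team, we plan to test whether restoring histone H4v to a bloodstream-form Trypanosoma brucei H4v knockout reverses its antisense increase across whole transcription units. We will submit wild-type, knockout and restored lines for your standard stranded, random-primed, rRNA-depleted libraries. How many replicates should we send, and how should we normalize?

These libraries merge several RNA populations, which matters when only a small one responds and the remainder drowns it out. Averaged questionnaires similarly obscure reduced ownership of a rubber hand when touch ratings stay high. Depletion's 10–100 times higher antisense baseline is probably why it misses the local peaks that poly(A) selection finds after base J loss, so unfamiliar mutants need both preparations.

Your target, though, is the broad H4v effect, which depletion detects well. Go ahead with at least three replicates per line. Normalize to total mapped reads, since using total antisense would cancel a uniform rise. Expect the knockout at up to about twice wild type. Successful rescue should return that ratio toward one.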